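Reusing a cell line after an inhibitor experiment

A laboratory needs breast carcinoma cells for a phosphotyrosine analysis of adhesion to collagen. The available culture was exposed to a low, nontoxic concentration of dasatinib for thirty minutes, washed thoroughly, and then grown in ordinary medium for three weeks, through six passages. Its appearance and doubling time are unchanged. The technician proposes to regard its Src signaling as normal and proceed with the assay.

This proposal is sound. Lingering suppression of Src family signaling is a concern in tumors dosed with dasatinib for weeks, where it can outlast treatment by one to three weeks. This culture received one brief pulse of a reversible inhibitor, followed by washing and many divisions, so recovery is the appropriate assumption.

Plate replicate cultures on collagen and on a control surface, lyse them rapidly with phosphatase inhibitors, and enrich for phosphotyrosine. After correcting for loading, calculate log2(collagen / mean control) for each site. The earlier exposure requires no adjustment.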